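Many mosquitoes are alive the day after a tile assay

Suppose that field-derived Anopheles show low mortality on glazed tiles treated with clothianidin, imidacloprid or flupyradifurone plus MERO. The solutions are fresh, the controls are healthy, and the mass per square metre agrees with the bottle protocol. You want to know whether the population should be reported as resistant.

This result does not establish resistance. In Anopheles stephensi these mixtures are up to about 200-fold less potent on tiles than in bottles, so susceptible insects can survive an area-matched dose. Assume other species need their own calibration too.

Set MERO to 2000 ppm, which greatly narrows the clothianidin gap. Expose a susceptible colony to tile doses spanning several orders of magnitude, alongside untreated, acetone-only and MERO-only tiles, and fit a curve for each compound. Withhold the report and retest the field population at 2000 ppm MERO, trying twice the tile LC99.9 first as a provisional discriminating dose.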